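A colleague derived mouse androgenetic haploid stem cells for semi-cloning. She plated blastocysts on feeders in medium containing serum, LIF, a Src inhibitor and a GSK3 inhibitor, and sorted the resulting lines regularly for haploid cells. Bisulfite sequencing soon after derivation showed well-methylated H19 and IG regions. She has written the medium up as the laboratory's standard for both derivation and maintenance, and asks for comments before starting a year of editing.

Her medium is right for starting a line but poor for keeping one. Cells in serum with these inhibitors, known as a2i, look good early, then gradually lose methylation at both regions and yield fewer pups. Her early assay cannot reveal that decline.

The protocol should keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from plating onward, and change the medium beneath them. She should establish outgrowths in DMEM with 15% fetal bovine serum. After one or two passages, she should transfer them for good to DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX. Dropping serum at plating would go too far, because those outgrowths fail to passage.

For existing lines, she should thaw the earliest vials, switch them and retest. Depleted lines need replacing, since a new medium should not be expected to restore imprints. Serum is the likely culprit, although the switch changes other ingredients too. She should confirm both regions at late passage and in every edited clone.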